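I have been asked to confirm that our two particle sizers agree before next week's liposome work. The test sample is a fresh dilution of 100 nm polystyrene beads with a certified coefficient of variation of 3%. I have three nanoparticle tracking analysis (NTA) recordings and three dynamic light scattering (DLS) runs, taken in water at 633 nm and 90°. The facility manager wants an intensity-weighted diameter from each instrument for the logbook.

NTA counts particles and DLS weights them by scattered light, so the natural plan is to convert the NTA distribution. Is there any reason not to?

I would hesitate with a broad vesicle population. With a red laser at 90°, the thin-shell weight peaks near 225 nm and vanishes near 350 nm. It can suppress both tails and make a mixed sample look uniform, so there I would compare the unconverted distribution with DLS.

These are solid beads with a 3% spread, however. Nearly all lie between 90 and 110 nm, where scattering rises smoothly with size. There are no broad tails to lose, and the beads are bright enough to track reliably. I can convert as usual.

1. I will estimate each NTA distribution by iterative maximum likelihood, since sizing short tracks individually adds false width. I will start from a flat distribution and stop when chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1%.
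2. I will normalise the counts as pᵢ = Nᵢ/ΣNᵢ.
3. I will calculate the scattering vector, q = (4πn/λ)sin(θ/2), which is about 0.0187 nm⁻¹ for our settings.
4. For each diameter dᵢ, I will use the approximate solid-sphere weight wᵢ = dᵢ⁶[3(sin xᵢ − xᵢ cos xᵢ)/xᵢ³]², where xᵢ = qdᵢ/2.
5. I will calculate the intensity-weighted mean, Σpᵢwᵢdᵢ/Σpᵢwᵢ, and set it beside the DLS cumulant diameter.
6. I will log both diameters, their replicate scatter and the certified value.

For beads this narrow, conversion should barely move the mean. If the instruments clearly disagree, I will look at temperature, viscosity, camera calibration and possible clumping.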